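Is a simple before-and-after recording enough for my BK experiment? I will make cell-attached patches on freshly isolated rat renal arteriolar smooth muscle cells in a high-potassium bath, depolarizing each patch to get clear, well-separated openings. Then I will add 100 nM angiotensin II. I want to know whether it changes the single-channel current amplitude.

Yes, it is enough. That design does fall short in these cells when the question is whether angiotensin II can reduce BK activity, measured as channel number times open probability. The agonist alone leaves activity flat, even in depolarized patches, although it lowers activity by about 90% when ionomycin is holding calcium high.

You are asking about amplitude, which is read from individual openings and does not depend on how often they occur. Your depolarized patches will supply those openings, so you have no need for ionomycin.

1. Form the seal and let the recording settle in your high-potassium bath. This keeps the cell's own membrane potential near zero and helps hold the driving force steady.
2. Choose a depolarized potential at which openings stand well clear of the noise. Keep that potential, the gain and the filter setting the same throughout.
3. Record a baseline long enough to collect plenty of fully resolved openings.
4. Add 100 nM angiotensin II in the same bath solution, allow the exchange to finish, and record again from the same patch.
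5. In each period, measure the step from the closed level to the first open level. Exclude events too brief to reach full height, and do not count two simultaneous openings as one large one.
6. Calculate each patch's change as mean amplitude after treatment minus mean amplitude before it. Treat patches, rather than individual openings, as your observations.
7. Repeat with vehicle in other cells to check for drift, and compare the changes between groups.

If the steps stay the same height, you can say that angiotensin II causes no detectable change in single-channel current at that voltage. Go ahead with the paired recordings, and report the amplitude difference with its confidence interval.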